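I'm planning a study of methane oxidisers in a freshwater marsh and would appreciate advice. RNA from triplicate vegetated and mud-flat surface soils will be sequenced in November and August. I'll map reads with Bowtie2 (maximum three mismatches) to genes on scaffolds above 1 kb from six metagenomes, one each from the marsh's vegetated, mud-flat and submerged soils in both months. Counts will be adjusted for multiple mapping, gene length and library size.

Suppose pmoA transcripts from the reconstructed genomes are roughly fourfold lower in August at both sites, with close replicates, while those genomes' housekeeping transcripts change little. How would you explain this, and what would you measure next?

Let's start with what we're counting, which is the share of library RNA that matches our reconstructed pmoA genes. If these organisms simply became rarer, or other organisms contributed more RNA in August, their housekeeping transcripts should fall too. They don't, so we have a roughly fourfold drop in pmoA relative to the same organisms' baseline transcription.

Could we get that without any change in expression? An August strain might carry pmoA that exceeds our three-mismatch limit. But we would have to lose about three quarters of its pmoA reads while keeping its housekeeping reads, even though pmoA is well conserved and our reference includes August DNA from both sites. That seems unlikely, and a translated search of unmapped reads would expose it. Could ammonia oxidisers inflate November's signal? Their amoA is related, but far too divergent at the nucleotide level to contribute much at this stringency.

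We should also consider what the transcripts mean for activity. Existing enzyme can persist, and warmer soil can speed its turnover, so fourfold less message need not mean fourfold less methane oxidation. That limits what we say about flux, while leaving the expression result intact.

So we would read this as persistent methanotrophs turning down particulate methane monooxygenase transcription in August. Our leading explanation is altered substrate supply, especially oxygen, because warm soil holds less and consumes it faster. Lower dissolved methane at the surface could do it too, particularly if water levels fall. Seeing the drop at both sites favours a marsh-wide driver over a plant-specific one. Next we would measure oxygen and porewater methane depth profiles, temperature and water level, alongside labelled-methane oxidation rates at field and common temperatures and chamber fluxes. We would also check our existing reads for mmoX, if these genomes carry it, since an August rise would suggest a switch to the soluble enzyme and make available copper worth measuring.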